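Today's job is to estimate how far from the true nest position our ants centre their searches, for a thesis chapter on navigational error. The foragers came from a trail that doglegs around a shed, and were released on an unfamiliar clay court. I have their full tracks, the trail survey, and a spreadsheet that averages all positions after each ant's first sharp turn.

Those averages worry me. Even on unmarked, strange ground, that turn could start the dogleg's second leg, and I would be averaging travel into the search centre. Early turns are no reassurance, since switching can come just 40–80% of the way to the corner.

I'll measure each segment's heading from its own start, run a Rayleigh test across ants, and compare directed segments' 95% confidence intervals with the surveyed homeward bearings. Matches count as retracing. I'll average positions only from where headings scatter. This behaviour is known from one species, so our tracks must settle it.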